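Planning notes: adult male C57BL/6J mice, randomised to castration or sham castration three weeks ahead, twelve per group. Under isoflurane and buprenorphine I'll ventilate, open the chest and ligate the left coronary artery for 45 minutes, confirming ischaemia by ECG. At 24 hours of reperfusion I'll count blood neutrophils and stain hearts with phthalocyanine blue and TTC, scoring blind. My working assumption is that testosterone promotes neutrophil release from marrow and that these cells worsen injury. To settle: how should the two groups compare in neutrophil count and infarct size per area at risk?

The comparison depends first on whether the hormone disappears in time. Testosterone falls within roughly a day of castration, and mouse adrenals supply little replacement androgen. Neutrophils develop over about a week and circulate for roughly half a day, so three weeks allows the population to turn over under androgen deprivation.

One risk is that injury saturates, since a fully necrotic risk zone would leave neutrophils nothing to worsen. Forty-five minutes is a substantial insult, but it typically kills roughly 40 to 60% of the area at risk. Infarction would have to approach the whole zone to conceal protection. Neutrophils arrive within hours of reperfusion, while border tissue remains vulnerable, so their contribution should be visible by TTC at 24 hours.

Another risk is that the blood count saturates or misses the response. Thoracotomy itself mobilises neutrophils, and the peak may precede sampling. However, both groups undergo the same surgery, and the marrow reserve, roughly tens of millions of cells, greatly exceeds the circulating pool of a few million or fewer. Exhaustion is unlikely, and the necrotic myocardium continues to drive release at 24 hours. The gap may be smaller than at the peak, but there is little reason for it to reverse.

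On the working assumption, castrated mice should have lower blood neutrophil counts and smaller infarcts per area at risk than sham-castrated mice. The area at risk itself, delineated by retying the ligature before dye injection, should be similar between groups. That pattern would support the hypothesis, although attributing the protection specifically to testosterone and neutrophils would require hormone replacement and neutrophil manipulation.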